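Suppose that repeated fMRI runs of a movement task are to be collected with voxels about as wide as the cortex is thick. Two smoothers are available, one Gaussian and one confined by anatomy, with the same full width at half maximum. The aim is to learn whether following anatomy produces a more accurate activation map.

Include unsmoothed maps, score against held-out runs, and equalize noise reduction before crediting anatomy. Averaging independent, unit-variance voxels with weights w that sum to one leaves variance Σw², or 1/n for n equal weights. Anatomical boundaries reduce n, so the constrained filter smooths less, possibly explaining some of its lead. Filter white noise on the subject's grid and narrow the Gaussian until gray-matter variances agree, an approximate match for real, correlated noise. Both filters also blur signal and can lose to none. Adopt the constrained filter only if it beats both the matched Gaussian and no smoothing.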